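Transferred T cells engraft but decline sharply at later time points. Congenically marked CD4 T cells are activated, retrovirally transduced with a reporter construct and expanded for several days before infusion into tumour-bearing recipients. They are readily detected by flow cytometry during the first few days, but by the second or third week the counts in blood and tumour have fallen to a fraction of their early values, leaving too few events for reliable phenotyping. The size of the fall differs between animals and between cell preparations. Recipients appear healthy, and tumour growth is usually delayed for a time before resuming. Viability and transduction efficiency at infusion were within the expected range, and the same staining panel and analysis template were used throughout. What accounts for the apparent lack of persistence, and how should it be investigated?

The likeliest explanation is normal contraction of cultured effectors, made steeper by prolonged stimulation, IL-2 withdrawal and competition with host lymphocytes. Variation between preparations fits this. The main alternative is rejection of the reporter or mismatched donor antigens, which also typically appears in weeks two to three. Reporter silencing can mimic loss if your gate depends on it. So can a CD4 gate, because activated donors may become CD4-negative, particularly in the tumour. Chronic antigen exposure can add dysfunction and deletion.

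Start by regating existing files on live singlets and the congenic marker alone, then plot absolute donor numbers split by reporter and by CD4. CD4 loss may not occur in your model, but if negative donors account for much of the fall, confirm that they express TCRβ and lack CD8 and other lineage markers, and include them in counts and phenotyping. Stable totals with a falling reporter fraction suggest silencing. Selective loss of reporter-positive cells suggests reporter rejection or construct toxicity. If reporter-positive and reporter-negative donors fall together, suspect contraction or a donor mismatch.

If the loss is real, transfer mock-transduced and transduced cells from one preparation into four or five mice each, with a transduced arm in Rag-deficient hosts. Bleed on days 3, 7, 14 and 21 using counting beads, and collect spleen, draining nodes and tumour to check for redistribution. Selective reporter loss that disappears in Rag-deficient hosts supports rejection, although better overall survival there may simply reflect lymphopenia. Keep some cells in culture too, since reporter loss there points to silencing or toxicity.

For contraction, shorten culture to four or five days, reduce IL-2 or switch to 5 to 10 ng/ml IL-7 after transduction, and give about 5 Gy irradiation the day before transfer if you do not already condition. For rejection, check the donor background and sex, particularly male cells going into females, and use reporter-tolerant hosts or a minimally immunogenic murine marker. For silencing, track the congenic marker and consider an MSCV-based vector. If donors persist in tumour-free mice but become PD-1 and TOX high and decline in tumour bearers, chronic stimulation is more likely and PD-1 blockade is worth testing.

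Meanwhile, phenotype around days 7 to 10, and pool later samples or enrich on the congenic marker to obtain a few hundred donor events.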